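Lipase inhibitors are meant to reveal whether breakdown of a signalling lipid limits how far it relaxes an artery. At doses customary for cells, however, they reportedly relax the vessel themselves, for unknown reasons, which can pass for an enhanced lipid response.

The peptide GsMTx-4 is meant to reveal how much force-sensitive channels contribute to clotting. It also inhibits P2X1, a platelet receptor that promotes clot growth, making those channels seem more important. The shared pattern is a tool whose extra action imitates the one being measured.

**Exercise**

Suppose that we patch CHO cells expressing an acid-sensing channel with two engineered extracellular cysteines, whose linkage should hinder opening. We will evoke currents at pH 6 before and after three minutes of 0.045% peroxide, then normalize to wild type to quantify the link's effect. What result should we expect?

**Solution**

Here too, everything beyond the control response receives one explanation, although a second action could add to it. Falling current corresponds to the slackened artery or smaller clot, and oxidation of a lone cysteine could supply the imitation. Expect inhibition, possibly more than linking warrants.

In the related mouse channel ENaC, peroxide can cause strong, DTT-resistant inhibition through one unpaired engineered cysteine, which wild-type normalization misses. To learn whether that happens here, give both single mutants peroxide, wash, and apply 10 mM DTT for two minutes. Look for persistent losses exceeding wild type's. On fresh cells, try 1 µM copper sulfate for 40 seconds, which can link the ENaC pair cleanly. Prefer that estimate if all three controls are spared and the double mutant's change survives washing but reverses with DTT.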